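Fly geneticists use moody-GAL4 to alter genes in one class of glia at the brain's surface. In young larvae, though, it also works in many deeper glia. Repeating a knockdown with a fresh construct cannot expose this, because every repeat uses the same driver. A tool's reputation reflects where people first looked, and may omit much of what it reaches.

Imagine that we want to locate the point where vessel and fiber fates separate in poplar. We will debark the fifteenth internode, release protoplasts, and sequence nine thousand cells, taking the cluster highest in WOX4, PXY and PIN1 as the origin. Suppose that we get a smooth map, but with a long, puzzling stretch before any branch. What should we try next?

Notice that our origin rests on a conventional label, and cells outside the convention may qualify equally well. The gene trio corresponds to the driver, cambium to the surface glia, and ray parenchyma to the deeper ones. Our position may be worse, since debarking discards most of the intended cells. That puzzling stretch could be the ray lineage running in reverse, joined smoothly to the axial lineage because their precursors look alike. Probing the same genes in situ would be like reusing the driver: rays in young xylem would light up and seem to confirm the root.

This has not been found consistently across laboratories, so put it to a test. Obtain whole transcriptomes from microdissected rays, vessels and fibers, and match clusters by correlation and shared upregulated genes. Look also for photosynthesis genes, which rays should express. If the supposed origin proves to be rays, point development toward it, and seek separate ray and fusiform origins before placing your branch.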